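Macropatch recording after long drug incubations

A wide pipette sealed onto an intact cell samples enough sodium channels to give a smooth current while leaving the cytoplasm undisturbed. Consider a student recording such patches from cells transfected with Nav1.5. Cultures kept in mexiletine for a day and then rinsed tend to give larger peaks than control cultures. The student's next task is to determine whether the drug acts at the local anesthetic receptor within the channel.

The outcome depends chiefly on which residue is changed. Immediate block and slow, chaperone-like enhancement are separate actions and can require different contacts. F1760A impairs the former but still permits mexiletine to increase current, which makes the receptor appear dispensable. Y1767A prevents the increase and should be built first.

Divide wild-type and Y1767A transfections between 100 µM mexiletine and vehicle, and rinse after 24 hours. Use closely matched pipettes, since patch area affects amplitude. Bring the resting potential near zero with a high-potassium bath, hold the patch membrane near −140 mV, and establish that each construct is fully available.

Express the mean treated peak as a multiple of the mean control peak. The expected value exceeds one for wild type and approaches one for Y1767A. Assess the difference through a construct-by-treatment interaction, grouping patches within transfections. Patches vary widely, so estimate replication from a pilot.

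This pattern suggests a binding requirement, although binding itself goes unmeasured and the mutant may fold or gate differently. A trafficking explanation needs separate evidence, such as membrane staining and sensitivity to brefeldin A.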